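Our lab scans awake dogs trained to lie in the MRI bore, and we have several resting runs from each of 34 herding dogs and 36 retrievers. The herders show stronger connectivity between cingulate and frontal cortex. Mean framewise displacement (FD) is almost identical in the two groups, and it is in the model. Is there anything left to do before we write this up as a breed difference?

Compare and adjust for several dimensions of motion. A dog that jerks occasionally and one that trembles constantly can share a mean FD yet have different connectivity artifacts. Summarize each FD trace's size, spikiness, frequency balance and persistence, average across runs, standardize, and extract principal components. Compare breeds on these, and covary about five. Regress them out of connectivity, adding components until a permutation test shows that the motion features no longer predict the residuals. Five comes from limited human evidence, so let that test decide. Report the breed effect under both adjustments.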